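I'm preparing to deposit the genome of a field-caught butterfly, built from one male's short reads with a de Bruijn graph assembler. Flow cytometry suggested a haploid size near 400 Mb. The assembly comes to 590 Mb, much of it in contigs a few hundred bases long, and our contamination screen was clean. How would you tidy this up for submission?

Most people would drop everything under 1 kb and see whether the total looks better. That can turn your surplus into a deficit while repairing nothing. A shattered heterozygous assembly can be half again too long through redundant scraps and still lack real sequence.

Instead, use the raw k-mer spectrum to estimate genome size and heterozygosity. Around 1% or higher makes this explanation plausible. Then align your reads to the unfiltered draft, remove duplicates, call variants, and compute SNPs per assembled base. Compare that rate with the spectrum's estimate, and compare depth with read bases divided by haploid size. If both fall short, alleles have probably been assembled separately, each collecting its own reads.

In that case, reassemble across neighboring parameter values, since a single increment can separate failure from success. Repeat the mapping, and submit a contiguous version that fits the estimates and changes little between 200 bp and 1 kb cutoffs. Flag stretches with unusually high depth and heterozygosity as possible collapses. This behavior has been characterized in very little material, so test settings yourself.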